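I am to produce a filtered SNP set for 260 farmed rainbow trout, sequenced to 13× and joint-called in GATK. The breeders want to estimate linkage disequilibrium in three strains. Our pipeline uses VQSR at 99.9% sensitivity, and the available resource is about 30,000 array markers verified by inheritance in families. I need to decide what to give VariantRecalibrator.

These markers earned their reputation on a platform other than the one I am calibrating. That leaves room for a standard to be authentic while my reading of it is poor. If I tune an acceptance rule until nearly every such reading passes, I probably open it to junk of the same quality.

The family data tell me that the variants segregate. They say little about whether short reads map well there, especially in a genome with as much duplication as a trout's. VQSR will learn from my annotations at those sites and may discard only about 30 of them. Any false SNPs admitted alongside the weak markers would make linkage disequilibrium seem to decay too quickly, and the breeders might buy denser genotyping than they need. This is only a suspicion in fish, as the evidence comes indirectly from tomato.

I will therefore hard-filter the verified markers on our own annotations before trusting them. From their raw joint-call records I'll remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, adjusting if the trout distributions call for it. To test the suspicion, I'll also run the full list once and see whether the SNPs that only it passes blur the three strains. The production run will recalibrate the raw calls with only the surviving markers as training and truth.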